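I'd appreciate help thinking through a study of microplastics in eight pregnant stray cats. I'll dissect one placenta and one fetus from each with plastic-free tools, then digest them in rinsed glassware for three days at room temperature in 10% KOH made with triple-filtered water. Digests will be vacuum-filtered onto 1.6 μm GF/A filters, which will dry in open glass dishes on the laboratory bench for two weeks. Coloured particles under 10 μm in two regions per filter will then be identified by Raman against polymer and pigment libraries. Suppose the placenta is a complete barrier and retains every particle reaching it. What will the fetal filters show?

With a complete barrier, the fetal tissue contributes nothing, so the question is what your procedure adds. Digestion, filtration and picking out coloured particles grew out of work on sediments and gut contents, where particles are relatively large and often plentiful. That approach relies on the sample greatly outnumbering the background. Fetal tissue examined below 10 μm has no such margin, because fine plastic and pigment particles are common in ordinary dust.

Your biggest exposure is the fortnight of open drying. Assuming a 47 mm filter, its area is about 17 cm². At a rough indoor deposition rate of 100–1,000 microplastic particles per square metre per day, it would collect about 2–25, and probably more once the finest fragments and pigments are counted. Reading two regions reduces the count, but reduces any tissue signal equally. Across eight filters, even a few hits could look like transfer.

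The reagents are a second source. Filtering the water doesn't remove particles introduced with solid KOH, and rinsed glassware and untreated glass-fibre filters can carry some too. This is probably smaller than the air contribution, but it needs only a few particles to matter. Raman can establish what a particle is made of, but not when it arrived, and a pigment match alone doesn't prove plastic.

The fetal filters will therefore most likely show some coloured particles with polymer or pigment matches despite the perfect barrier. They may even resemble the placental filters, having shared the same air. As planned, you couldn't read that as placental crossing. Run several tissue-free blanks through the entire procedure, including identical drying and scanning, filter the finished KOH, bake the filters and glassware, and dry the filters covered in clean air. With a complete barrier, fetal counts should match those blanks, and only a clear excess would support transfer.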